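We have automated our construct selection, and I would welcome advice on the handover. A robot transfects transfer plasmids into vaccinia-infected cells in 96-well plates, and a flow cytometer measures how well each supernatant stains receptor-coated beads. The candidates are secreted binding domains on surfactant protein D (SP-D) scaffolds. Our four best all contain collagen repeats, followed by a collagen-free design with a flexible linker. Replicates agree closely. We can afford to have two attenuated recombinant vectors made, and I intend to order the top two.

Spend the second order on the collagen-free design with the linker. Your cytometer measures plasmid-derived protein precisely, but precision cannot reveal yield from a viral genome. Collagen-containing SP-D fusions can lose enough expression after insertion to reverse the ranking, even in identical cells with identical cassettes. Ordering two exposes both to the same failure.

1. Have the winner and the collagen-free design built together, with the N-terminal peptide and coiled coil retained. Freeze your screening supernatants.
2. Infect production cells with sequence-verified, titred stocks, matching multiplicity and harvest time.
3. Run dilution series of old and new supernatants on the same beads. Score the dilution factor reaching a fixed fluorescence below saturation, and compare the designs' ratios in both sets.
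4. Use a reducing immunoblot for a common epitope to distinguish scarce protein from poorly functioning protein.
5. Select the virus giving reproducibly greater activity per volume, provided it replicates like the empty vector.

The reversal is known for just one fusion partner, so for yours it is a plausible risk that this comparison will test.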